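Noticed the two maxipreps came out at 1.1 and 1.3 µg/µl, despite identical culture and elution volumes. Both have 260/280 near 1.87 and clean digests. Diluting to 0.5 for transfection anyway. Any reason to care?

No, that's ordinary variation between maxipreps. Small differences in culture density, plasmid copy number and pellet recovery easily account for it, and your ratios and digests say both are fine.

For 100 µl at 0.5 µg/µl, use 45.5 µl of the 1.1 prep plus 54.5 µl of sterile TE or water, and 38.5 µl of the 1.3 prep plus 61.5 µl. Mix the stocks well before pipetting, since concentrated DNA can be uneven, and go ahead with the transfection.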